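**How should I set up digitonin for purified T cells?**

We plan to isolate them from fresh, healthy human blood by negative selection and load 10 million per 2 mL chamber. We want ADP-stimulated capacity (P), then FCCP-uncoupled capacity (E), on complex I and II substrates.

**Best answer**

Bound beads needn't concern you, since negative selection leaves your cells unlabelled. What matters is that one dose must serve two measurements, and tuning a reagent for either alone can hide a cost to the other.

The customary titration, with rotenone, succinate and ADP, ignores E. In unsorted PBMCs it is biphasic, and its peak dose drives E below P for unknown reasons. Since T cells make up much of that mixture, I would suspect a falsely low E in yours too.

Check by running your whole protocol at 2, 3, 4, 5 and 6 µg/million cells, one dose per chamber. Wait about 15 minutes before ADP, skip oligomycin, and add FCCP in small steps. Underdosing should hold P down, whereas overdosing should reduce E first and then both. The PBMC target is E about equal to P with both high. Purified cells may have a real gap, so take the lowest dose that brings P to its plateau without reducing E.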